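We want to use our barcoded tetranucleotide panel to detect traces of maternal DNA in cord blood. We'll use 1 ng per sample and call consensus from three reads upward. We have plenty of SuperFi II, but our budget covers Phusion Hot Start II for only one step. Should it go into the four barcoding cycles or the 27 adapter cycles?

You are choosing between a short stage that makes the founding copies and a long one that multiplies them. Cycle counts can mislead there, because late errors tend to be outvoted, while early ones can become a family's majority.

In your samples, an early slip on an infant allele yields a convincing molecule one repeat shorter. That can imitate a maternal allele or bury a real one.

Put Phusion in the barcoding step. Expect it to roughly halve raw stutter there, against a reduction of about a quarter in the adapter step, and expect the halving to hold after consensus. You couldn't tell this from the datasheets, as both enzymes proofread and carry a binding domain, and the difference has no established explanation. Use 0.1 U per 10 µL, annealing for six minutes near 59 °C. Because the evidence is narrow and lots may vary, set each locus's threshold from known single-source DNA run with your final combination.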